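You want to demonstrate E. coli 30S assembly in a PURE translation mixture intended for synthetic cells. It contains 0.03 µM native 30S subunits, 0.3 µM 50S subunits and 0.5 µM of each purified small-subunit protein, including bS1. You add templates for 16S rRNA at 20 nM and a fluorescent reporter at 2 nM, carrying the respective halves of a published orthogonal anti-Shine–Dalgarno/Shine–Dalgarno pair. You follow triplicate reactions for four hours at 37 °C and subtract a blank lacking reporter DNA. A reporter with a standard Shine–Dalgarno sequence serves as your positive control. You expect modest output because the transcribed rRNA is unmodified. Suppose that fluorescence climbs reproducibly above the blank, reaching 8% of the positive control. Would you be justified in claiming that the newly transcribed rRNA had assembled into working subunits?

Fluorescence that rises above a blank lacking reporter DNA tells me that reporter protein is being made. The subtraction covers the mixture's own background, and reproducibility makes noise an unlikely explanation. But the protein is identical whichever small subunit translated it, and my mixture contains working native 30S subunits from the start.

How completely does the orthogonal sequence exclude them? It weakens pairing with native 16S rRNA, but initiation can occur without good Shine–Dalgarno pairing, helped by bS1. A pair that discriminates well in cells does so while thousands of other messages compete for ribosomes. In my tube, the reporter is the only intended message, and it accumulates as transcription continues. The native subunits are at just 30 nM, but they have a tenfold excess of 50S partners, four hours, and little else to translate. They are also enough to drive my positive control, so reading the orthogonal message at roughly a twelfth of that output would explain my entire signal. I cannot dismiss that much leakage, although measurements vary between labs and some find none.

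The modest yield fits my expectation for unmodified rRNA, but it fits inefficient initiation by native subunits equally well. My blank cannot separate them, because removing reporter DNA abolishes both. Even a lag would settle little, since transcription and fluorophore maturation cause delays anyway. I could get the same rising curve in all three replicates without assembling a single subunit.

I need to know how much orthogonal reporter this mixture makes when the new rRNA cannot work. Simply omitting the 16S template would change the competition for polymerase and nucleotides, which matters when it outnumbers the reporter template tenfold. Leakage could then increase in the control and conceal real assembly. A template carrying an inactivating decoding-site mutation would preserve that burden, along with most binding of ribosomal proteins.

I would not claim assembly from the 8%, although some may have occurred. I will repeat the experiment alongside that inactive orthogonal 16S template at 20 nM, and credit new subunits only with a reproducible excess over it.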